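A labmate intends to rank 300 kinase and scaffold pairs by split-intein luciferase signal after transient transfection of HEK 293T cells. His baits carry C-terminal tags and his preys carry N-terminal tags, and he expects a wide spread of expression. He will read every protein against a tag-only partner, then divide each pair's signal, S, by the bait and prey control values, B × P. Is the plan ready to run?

It needs a different correction. Background increases only about fivefold with each tenfold step in B × P, so his ratio will demote pairs with strong controls and barely improve on raw signal. Why should non-binders glow at all? Lingering affinity between the intein fragments is my best guess.

He should include dozens of unlikely kinase and scaffold pairings across his B × P range, and fit log S = α + β·log(B × P) to them alone. Height above that line distinguishes real interactions better, so he should rank all 300 by log S − α − β·log(B × P).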